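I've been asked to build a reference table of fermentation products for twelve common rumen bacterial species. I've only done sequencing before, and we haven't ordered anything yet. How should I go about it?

I'd build it from the literature before ordering anything. The common rumen species are well characterized, so this should take a week or two, whereas learning to culture them takes months. Confirm with whoever asked that published data will do.

1. Agree on the species and purpose. Major and minor products are enough for interpreting sequencing data, while modeling needs yields.
2. Check current names in LPSN and record synonyms, since much of the work uses older names. Fibrobacter succinogenes and Prevotella ruminicola were both once Bacteroides.
3. Start with Bergey's Manual and the bacteria chapter in The Rumen Microbial Ecosystem, edited by Hobson and Stewart. Follow their references to the original measurements, and use BacDive to match strain numbers.
4. Make one row per strain and condition, recording substrate, medium, products formed, products consumed and source. Cover acetate, propionate, butyrate, lactate, succinate, formate, ethanol, hydrogen and CO2, with room for others. Keep "not detected" separate from "not measured".
5. Summarize by species, flagging variation and entries that rest on one strain. For example, Streptococcus bovis shifts towards lactate during rapid growth. Note also that succinate and hydrogen accumulate in pure culture but are largely consumed in the rumen.

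Your sequencing experience will help with gaps, since you can check pathways in the Hungate1000 genomes. Label those entries as predictions.

If new measurements are required, work with an established rumen lab, because keeping these organisms free of oxygen is the hard part. Even a type strain can have lost a product typical of its species, so compare each candidate's fermentation genes with those of other strains before ordering. Look for premature stops, frameshifts and truncations, since a broken gene can still give a BLAST hit. Prefer strains with intact pathways and measured products, using type status to break ties. Get them from that lab, DSMZ or ATCC, and pilot two before buying all twelve. Grow three independent cultures of each at 39 °C under CO2 in Hungate tubes, using the recommended medium with about 4 g/L of a suitable substrate, and confirm identity by 16S sequencing. Send frozen, filtered, early stationary phase supernatants for HPLC, and measure hydrogen by headspace GC. Always subtract uninoculated medium, since rumen fluid already contains fermentation acids.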